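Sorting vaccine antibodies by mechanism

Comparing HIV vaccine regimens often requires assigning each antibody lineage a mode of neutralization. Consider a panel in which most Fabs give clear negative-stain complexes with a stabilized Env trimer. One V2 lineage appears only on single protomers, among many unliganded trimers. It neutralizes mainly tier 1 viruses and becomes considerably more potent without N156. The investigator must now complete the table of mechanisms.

The assignment depends on whether this lineage can bind assembled Env. Entering "trimer disassembly" would be premature, because Fab may simply collect on protomers that were already loose. Its epitope may be blocked in closed trimers yet available in occluded-open ones, where the subunits turn outward and V1V2 still covers V3.

Improved neutralization without N156 is the cue to remove this apex-stabilizing glycan from the imaging antigen. Introduce N156Q and preserve the other stabilizing changes. Because certain N156 mutants lose PGT145 reactivity and produce more malformed particles, assay binding before choosing that affinity resin. A reactive Env can instead be captured on 2G12. Either route ends with size exclusion and EM confirmation of intact trimers.

Combine 10 µg of trimer and 36 µg of Fab in 100 µL overnight at 22°C. Dilute, fix for five minutes in 0.08% glutaraldehyde, quench with Tris, concentrate and stain. Include unliganded mutant and parent with Fab.

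If complexes fit an occluded-open model, enter "binds open trimers," leaving capture versus induction unresolved. Experience remains limited, and failure warrants trying another Env background.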